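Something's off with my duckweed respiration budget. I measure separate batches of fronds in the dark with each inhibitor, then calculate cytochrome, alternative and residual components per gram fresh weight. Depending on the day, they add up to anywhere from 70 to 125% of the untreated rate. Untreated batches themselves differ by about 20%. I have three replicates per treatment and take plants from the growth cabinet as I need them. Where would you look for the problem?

I'd look first at batch variation, because you're subtracting rates from different plants. With 20% scatter and three replicates, totals of 70 to 125% could easily be noise. To check, run your calculation on untreated batches randomly labelled as treatments. A similar spread means noise is enough to explain it.

- To reduce that noise, measure each batch before and after adding inhibitor, and express rates as a fraction of its own baseline. This also cancels blotting errors. Aim for six batches per treatment.
- Light history changes sugar levels and respiration. Harvest at a fixed point in the photoperiod, allow 30 minutes of darkness and randomise treatment order.
- Inhibitors may penetrate slowly or have side effects. Titrate around 1 mM KCN and 2 to 10 mM SHAM, wait for steady slopes and include solvent controls. If SHAM stimulates uptake, suspect peroxidases and try propyl gallate.

Even clean data needn't total 100%, because blocking one pathway diverts electrons to the other. Next time, record baseline, KCN, then KCN plus SHAM on the same fronds, reversing the inhibitor order in parallel batches and keeping oxygen above about 70% saturation. Report total respiration, residual and alternative capacity (the KCN rate minus residual). If you need the true partitioning in untreated plants, use oxygen isotope discrimination.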